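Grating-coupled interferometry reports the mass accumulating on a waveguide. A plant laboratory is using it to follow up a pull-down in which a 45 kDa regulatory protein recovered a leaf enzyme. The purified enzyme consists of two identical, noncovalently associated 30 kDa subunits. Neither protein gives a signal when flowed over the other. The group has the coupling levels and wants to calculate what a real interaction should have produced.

Let L be the immobilized enzyme signal and f the fraction of subunits with an accessible site. Since signal scales with mass, one site per subunit gives

Rmax = f × L × 45/30.

The usual calculation assumes f = 1. However, if the regulator recognizes the contact between subunits, f is nearly zero for dimers, whether fixed or flowing. Free subunits in leaf extract could still explain the pull-down.

To raise f, remove one subunit. Amine-couple lightly at low density, leaving most dimers with a single anchor. Flow 10 mM glycine for 30–60 seconds, lowering the pH from 3 toward 2 only as necessary, and restore buffer. Losing every unanchored subunit leaves L/2, so confirm that plateau first. Now inject regulator at 0.05–25 µM. The predicted ceiling becomes

Rmax = (L/2) × 45/30 = 0.75L.

A flat trace justifies rejection only after the halving. Acid can also make proteins sticky, so a positive needs concentration dependence and negative results with unrelated analytes and an unrelated acid-treated surface. Experimental support comes from a single pair, and the argument fails if the subunits unfold irreversibly.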